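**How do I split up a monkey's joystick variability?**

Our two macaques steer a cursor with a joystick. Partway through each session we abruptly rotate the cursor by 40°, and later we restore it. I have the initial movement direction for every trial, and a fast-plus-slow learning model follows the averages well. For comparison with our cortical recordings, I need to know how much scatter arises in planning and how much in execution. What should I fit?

**Best answer:** Let the fast state's planning variance grow with that state, as s² + κ²x_f², keeping slow planning variance at s² and execution variance at σ². Fit by Kalman-filter likelihood. Forcing κ = 0 can match your averages while inflating execution noise and hiding much of the planning noise.

The evidence is limited and comes from humans, so also fit constant noise and error-dependent execution noise. Subtract each noise-free trajectory and compare residual lag-one autocovariance, in 21-trial windows, with identically processed simulations. After rotation onset, extra planning noise persists and raises it, whereas extra execution noise provokes corrections and lowers it.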